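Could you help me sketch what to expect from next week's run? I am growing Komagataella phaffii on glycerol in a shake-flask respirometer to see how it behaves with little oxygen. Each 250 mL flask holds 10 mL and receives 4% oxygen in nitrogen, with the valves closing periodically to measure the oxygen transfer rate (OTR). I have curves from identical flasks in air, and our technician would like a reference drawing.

Put the plateau at, or slightly below, 4/21 of your oxygen-limited plateau in air. Then change the shape too, replacing the sharp corner with a shoulder lasting hours.

At 4%, the same uptake removes about five times the share of headspace oxygen. Oxygen dips during closures and drifts down as respiration increases, weakening the driving force for transfer. This probably contributes to rounding, although the cause is unproven and your yeast may differ, so check the raw oxygen trace. Tell your technician that unrestricted growth ends where ln(OTR) stops rising linearly.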